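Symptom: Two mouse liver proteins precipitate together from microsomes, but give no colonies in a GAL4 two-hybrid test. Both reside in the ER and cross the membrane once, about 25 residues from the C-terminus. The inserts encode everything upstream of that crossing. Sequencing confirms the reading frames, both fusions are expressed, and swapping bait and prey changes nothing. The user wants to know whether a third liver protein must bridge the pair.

Tail-anchored ER proteins can interact selectively in ordinary GAL4 assays with their anchors attached, and can lose the entire signal without them. Your inserts may therefore omit what binds or aligns the pair, so a bridge cannot be inferred.

Restore both complete C-termini, including the stop codons, and keep the GAL4 domains N-terminal. Treat this as the main test, running the shortened versions alongside it in both orientations. Check specificity against an unrelated anchored ER protein. Success rates are unknown, so try split-ubiquitin if the complete proteins also fail.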